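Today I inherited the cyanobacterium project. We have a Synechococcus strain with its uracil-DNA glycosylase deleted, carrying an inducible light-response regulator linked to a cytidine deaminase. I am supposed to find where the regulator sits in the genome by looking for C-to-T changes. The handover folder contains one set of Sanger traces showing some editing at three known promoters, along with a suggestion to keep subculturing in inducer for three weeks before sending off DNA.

I can see why three weeks sounds attractive, since daughters inherit the edits. But I will be measuring a fraction of a growing population. If the busiest editors also damage useful genes, their neighbours will outgrow them, and my promoter signal will go down with them. That is the likely, unproven reason why editing can fall even while induction continues.

I need to find the maximum. Around 24 hours is a starting point for Pseudomonas, but my organism divides more slowly and has several chromosome copies, so I cannot assume that it transfers.

I will induce three cultures, keep dilutions to fivefold, and bank cells at 12 hours and on days 1, 2, 4, 7 and 10. For every sample I will read the most edited base at each known promoter, adding a weak target if I can find one. If the values are still climbing, I will keep sampling. Once they flatten or turn down, I will submit the banked cells from the highest point, with parent, empty-vector and deaminase-only controls.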